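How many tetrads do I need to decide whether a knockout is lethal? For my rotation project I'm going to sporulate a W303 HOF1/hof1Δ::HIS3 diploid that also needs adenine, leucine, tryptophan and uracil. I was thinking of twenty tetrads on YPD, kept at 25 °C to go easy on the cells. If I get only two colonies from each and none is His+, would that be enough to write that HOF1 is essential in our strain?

No number of tetrads on YPD would establish that. W303 hof1Δ spores can all die on YPD at 25 °C, yet most grow on synthetic glucose medium at the same temperature. The reason is unknown. Your pattern would show only that the mutant dies under the conditions you tried, and more tetrads would just repeat the same test.

Change the plates. Dissect straight onto synthetic medium containing 2% glucose, adenine, leucine, tryptophan, uracil and histidine. Include the histidine so that the wild-type sisters can grow for comparison. Incubate at 25 °C for up to a week, then score the marker on synthetic plates without histidine, also at 25 °C. Expect most mutant spores to form colonies, smaller than those of their sisters.

Don't move the plates to 30 °C to hurry them, because the mutant spores fail there even on synthetic medium. Cooling YPD below 25 °C rescues only some. Once you have His+ segregants, keep them on supplemented synthetic medium at 25 °C, where they grow substantially better than on YPD.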